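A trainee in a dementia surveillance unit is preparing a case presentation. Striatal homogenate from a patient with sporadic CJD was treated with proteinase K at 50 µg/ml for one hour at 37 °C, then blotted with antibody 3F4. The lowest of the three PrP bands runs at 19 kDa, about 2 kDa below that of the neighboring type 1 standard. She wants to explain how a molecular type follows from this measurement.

Proteinase K trims PrP^Sc to a resistant core whose length depends on conformation. Without sugars, that core runs at 21 kDa for type 1 and 19 kDa for type 2. Size therefore gives type whenever the visible band is that core.

This condition can fail with 1E4 at 5–10 µg/ml, where type 1 or protease-sensitive abnormal PrP may also yield 19 kDa. Her blot, however, used 3F4 after 50 µg/ml, a conventional stringent digest, so it displays the core. It follows that she can present the case as type 2 without further digestions.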